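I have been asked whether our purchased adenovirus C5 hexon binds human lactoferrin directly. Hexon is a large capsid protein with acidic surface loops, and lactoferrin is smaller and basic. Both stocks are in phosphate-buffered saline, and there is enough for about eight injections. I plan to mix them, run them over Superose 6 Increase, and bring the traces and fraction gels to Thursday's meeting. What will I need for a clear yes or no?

The buffer matters most. These two bind largely by charge, staying together on a column at 5 mM NaCl but mostly parting at 10 mM. Saline would give me a false no, and so would merely halving the salt.

I'll dialyze both into 20 mM HEPES, 5 mM NaCl, pH 7.2. Diluting won't do, because even 3% of a 150 mM stock nearly doubles the NaCl, and phosphate adds ions too. I'll mix with lactoferrin in twofold molar excess, leave five minutes on ice, check for precipitate, and run in that buffer. I also need the mixture at our usual salt and each protein alone in both buffers.

Free lactoferrin sticks to the resin at low salt, so its missing peak proves nothing. I need both proteins in the same fractions on SDS-PAGE. I'll look for unbound lactoferrin in a high-salt wash, then re-equilibrate.

Low-salt native mass spectrometry can exclude a pure column artifact, although it won't establish specificity or relevance in cells. I'll start dialysis today and report binding if co-elution and the spectra agree.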